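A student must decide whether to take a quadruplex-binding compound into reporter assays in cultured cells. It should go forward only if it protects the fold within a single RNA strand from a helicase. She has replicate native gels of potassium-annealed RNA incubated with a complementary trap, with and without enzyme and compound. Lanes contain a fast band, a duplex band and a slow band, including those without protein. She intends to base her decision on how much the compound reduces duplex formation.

**Would less duplex show that the intended fold is protected?**

It would not. The slow band may be intermolecular quadruplex, which yields identical duplex. The helicase might be dismantling only that form, so a compound could suppress product without affecting the intramolecular fold at all. Subtracting the enzyme-free control cannot separate the two sources.

**What should she calculate?**

She should identify the bands using folded RNA, a duplex marker and a lithium annealing, which should diminish the intermolecular band. She should then plot every species as a share of its whole lane over time. With m as the intramolecular share, unfolding is 1 − m(t)/m(0). The same calculation on the slow band reveals whether the compound acts there.

**What would justify the cell experiments?**

Across replicates, helicase must lower m more than trap alone does, and the compound must reduce that extra loss. If m is flat without compound, there is no detectable unfolding to inhibit and protection remains untested. She should then verify the enzyme on a two-tetrad RNA. How often helicases discriminate this way is poorly known.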